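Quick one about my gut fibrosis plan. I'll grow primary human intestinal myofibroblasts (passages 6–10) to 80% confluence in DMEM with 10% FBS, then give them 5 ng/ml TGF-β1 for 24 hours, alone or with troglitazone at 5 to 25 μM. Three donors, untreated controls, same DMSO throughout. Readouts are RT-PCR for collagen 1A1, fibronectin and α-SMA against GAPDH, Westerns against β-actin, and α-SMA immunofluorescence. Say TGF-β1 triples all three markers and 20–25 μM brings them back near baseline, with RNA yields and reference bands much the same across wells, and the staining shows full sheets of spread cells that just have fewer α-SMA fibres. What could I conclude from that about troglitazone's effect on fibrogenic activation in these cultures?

The first question is whether troglitazone could lower the markers by injuring the cells. It can impair mitochondria and cause toxicity at tens of micromolar, although albumin in 10% FBS binds much of it and lowers the free concentration. To erase a threefold induction, injury would have to be substantial, and should show as rounding, gaps in the sheet or reduced RNA recovery. Full sheets of spread cells with steady yields and reference bands argue strongly against that. Mild metabolic stress remains possible, but is a poor explanation for the selective loss of three induced markers.

The culture materials also have effects of their own. Serum supplies some TGF-β, stiff plastic or glass promotes α-SMA fibres, passaging shifts baseline activation, and DMSO can modestly affect differentiation. All are shared across conditions, however, and the threefold response shows that the cells still have room to activate.

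The measurement steps could mislead if the references moved, since TGF-β1 and troglitazone can alter glycolysis and the cytoskeleton, and hence GAPDH and β-actin. GAPDH would have to rise about threefold to mimic the reversal, which the steady references contradict. Fixation and washing could remove damaged cells before imaging, but substantial loss would leave holes. Staining also confirms the α-SMA change without relying on either reference.

The supported conclusion is that troglitazone at 20–25 μM largely prevents TGF-β1-induced fibrogenic activation in these cultures over 24 hours, as measured by collagen 1A1, fibronectin and α-SMA, and that overt cytotoxicity does not explain the effect. Because the drug is given alongside TGF-β1, this shows inhibition of induction. Reversal of established fibrosis and dependence on PPARγ would each need a separate experiment.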